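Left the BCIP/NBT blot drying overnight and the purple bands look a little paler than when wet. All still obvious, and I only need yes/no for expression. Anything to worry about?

No, that is normal. BCIP/NBT bands look paler on a dry membrane, and the precipitate is stable overnight, so obvious bands still give you a valid yes for expression. Scan or photograph the blot now, rewetting it with water if you want more contrast, then store it dry and in the dark, since light slowly fades it.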